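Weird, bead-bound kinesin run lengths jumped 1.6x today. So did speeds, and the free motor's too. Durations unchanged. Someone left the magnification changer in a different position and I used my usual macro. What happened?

Almost certainly your macro applied the usual pixel size to images taken at 1.6x higher magnification. That inflates every distance and speed by the same factor, including the free motor's, while leaving durations alone.

- Confirm it by imaging a stage micrometer in both changer positions, or by checking that the same bead batch looks about 1.6x wider in pixels.
- Divide today's run lengths and speeds by the measured factor. Better still, rerun the macro with the corrected pixel size, since cutoffs set in pixels, such as minimum run length and linking distance, also changed their physical meaning.

The data should be fine, and today's ratios of bead-bound to free motor are unaffected by the scale error. A manual changer often isn't recorded in the metadata, so have the macro ask for its position.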